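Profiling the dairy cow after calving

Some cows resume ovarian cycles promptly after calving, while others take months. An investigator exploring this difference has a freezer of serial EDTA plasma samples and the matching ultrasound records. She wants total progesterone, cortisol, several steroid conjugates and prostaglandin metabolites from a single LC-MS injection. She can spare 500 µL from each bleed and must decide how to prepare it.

Plasma applied straight to an extraction cartridge can yield an extract with enough protein to foul the analytical column. Yet precipitating that protein risks discarding the hormones attached to it. The most useful measure is a short proteinase K digestion beforehand, which improves recovery, probably by releasing bound molecules. Phosphoric acid, often used for the same purpose, can increase the losses.

1. Equilibrate 500 µL of plasma with internal standards for 5 minutes at 4 °C.
2. Pipette in 10 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2, with no acid. Shake hard at 37 °C for 15 minutes.
3. Precipitate with 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol, shaking for 10 minutes at 4 °C.
4. Spin for 10 minutes at about 3,200 × g and 4 °C.
5. Combine 750 µL of supernatant with 450 µL of water. At roughly 25% methanol, it needs no evaporation before loading.
6. Apply to 20 mg of conditioned HLB. Wash with 1 mL of water and then 1 mL of 5% acetonitrile, and elute with 1 mL of acetonitrile.

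MTBE extraction is a poor substitute, since it leaves behind the conjugates and most prostaglandin metabolites. Strong anion exchangers may fail to release sulfates.

Support for the digestion is still narrow, so verify it in cattle. Prepare plasma with and without enzyme at three spike levels. Percent recovery is 100 × A/(B × f), where A and B are raw areas for equal spikes added before and after preparation, and f is the fraction of supernatant taken. Internal standard ratios would hide losses. Also compare native hormone yields in pregnant and nonpregnant cows, confirm that longer digestion adds nothing, and include an enzyme blank and reference plasma. Parent prostaglandins would require separate stability testing at 37 °C.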